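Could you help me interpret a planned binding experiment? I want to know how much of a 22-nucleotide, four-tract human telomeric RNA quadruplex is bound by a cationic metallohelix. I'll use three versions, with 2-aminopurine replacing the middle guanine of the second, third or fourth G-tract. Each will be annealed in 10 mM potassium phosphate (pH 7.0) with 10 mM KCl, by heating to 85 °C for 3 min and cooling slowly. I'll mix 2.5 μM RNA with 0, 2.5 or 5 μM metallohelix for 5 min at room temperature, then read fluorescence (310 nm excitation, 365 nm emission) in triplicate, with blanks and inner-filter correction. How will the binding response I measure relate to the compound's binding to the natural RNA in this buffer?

The obvious reading is that 2-aminopurine is a small change, so its fluorescence should track binding to the natural quadruplex. That would be reasonable if it replaced a loop adenine, which lies outside the stacked core.

Your substitutions, however, all sit in the central G-quartet. 2-Aminopurine lacks guanine's O6 carbonyl and N1 hydrogen, so it breaks the quartet's hydrogen bonding and weakens potassium coordination on both faces. With only about 25 mM potassium, expect a much less stable fold, possibly mixed with unfolded or rearranged RNA. The cationic metallohelix could bind those forms or drive refolding, and either would change fluorescence. Blanks and triplicates cannot correct this, and agreement among the versions would not reassure, since they share the defect.

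Your response will therefore describe binding to a damaged quadruplex and cannot be converted into occupancy of the natural one. Move the label to loop adenines 7, 13 and 19 of AGGG(UUAGGG)₃, compare CD spectra and melting with unlabelled RNA, and titrate to saturation to estimate the fraction bound.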